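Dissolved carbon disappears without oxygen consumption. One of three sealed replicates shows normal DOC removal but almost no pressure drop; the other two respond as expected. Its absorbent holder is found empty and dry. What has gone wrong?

Almost certainly the CO2 absorbent was left out of that bottle. A manometric respirometer only registers oxygen uptake properly when the CO2 produced is trapped. Without absorbent, CO2 replaces much of the oxygen consumed and the pressure changes little. The normal DOC removal and two good replicates suggest that the organisms were respiring as usual.

Look closely at the holder and measure the pH of the liquid. Alkali that had dried out would leave a white crust, so a clean holder suggests it was never filled. A pH similar to or slightly below the other bottles fits that, while a clearly higher one suggests that the absorbent spilled in.

Some CO2 stays dissolved in the medium, so a missing absorbent often still leaves a small pressure drop. If the trace is completely flat, also check for a leaking seal or faulty sensor. The quickest test is to add absorbent, reseal promptly and keep the bottle stirring at constant temperature. A pressure fall over the next several hours, as the remaining CO2 is trapped, supports the diagnosis. If nothing happens, the CO2 may have escaped on opening, so seal the same head on a bottle of slightly warm water and let it cool. It should register a drop and hold it. If it doesn't, replace the gasket, then try another head.

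You can't reliably reconstruct the lost oxygen curve. Exclude that replicate's oxygen data, record the reason, and report the other two, keeping its DOC result with a note. Two replicates are enough for OECD 301F provided that they differ by less than 20% and the blank and reference criteria are met. Repeat the run if they don't, or if your protocol requires three.

Next time, add fresh absorbent, typically two or three sodium hydroxide pellets, to every holder and check them all in one pass before capping. Compare the traces over the first few days too, while a restart still costs little.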